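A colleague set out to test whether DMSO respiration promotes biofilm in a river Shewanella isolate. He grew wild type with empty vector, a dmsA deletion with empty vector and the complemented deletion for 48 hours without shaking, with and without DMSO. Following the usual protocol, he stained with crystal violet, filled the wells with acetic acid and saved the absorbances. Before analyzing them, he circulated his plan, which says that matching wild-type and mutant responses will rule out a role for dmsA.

These readings cannot rule out that role. Each merges biofilm from the air–liquid boundary with biofilm from the poorly oxygenated bottom, where DMSO respiration is most likely to matter. Merely carrying a vector can build up the boundary ring enough to bury a twofold effect. If the bottom supplied a tenth of the untreated stain, even tripling it would lift the total by only 20%.

He should repeat the experiment with two essential changes: include wild type and deletion without plasmids, and record where the stain sits before dissolving it. The added strains test dmsA and expose any shift caused by vector or selection. The cause and prevalence of such shifts are unknown.

All five strains should grow with and without DMSO as 200 µL cultures in flat-bottom strip wells, with bottom attachment declared the main endpoint. Once the wells are stained and dry, he should photograph their sides and undersides and score both locations. Totals remain adequate if the rings are minor or the effect is large.

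For dominant or strain-dependent rings, he should deliver 50 µL of 30% acetic acid to the bottom, keeping clear of the walls. After 15 minutes covered and motionless, the entire extract goes into 50 µL of solvent in a new plate. The leftover wall stain then gets 250 µL for 15 minutes, of which 100 µL is transferred. Both are read at 590 nm against blanks taken through the same operations. Corrected absorbance times dilution times extraction volume gives each amount, making the multipliers 100 for bottom and 250 for ring. He can then compare DMSO responses across strains for each fraction and their total.

Because this split is still only a proposal, he must first show that it empties the bottom, preserves the ring and adds up to companion wells dissolved whole. Bottom imaging is the fallback. Dimethyl sulfide production should independently confirm complementation.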